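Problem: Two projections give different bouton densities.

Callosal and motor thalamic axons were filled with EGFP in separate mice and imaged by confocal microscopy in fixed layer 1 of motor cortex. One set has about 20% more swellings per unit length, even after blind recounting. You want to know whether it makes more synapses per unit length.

Possible cause: Fills show non-synaptic swellings and hide synapses on smooth stretches, potentially unequally between pathways. Recounting or filtering by size won't settle this.

Remedy: For each pathway, use matched electron microscopy to determine p (synaptic swellings over scored swellings) and s (optically detected presynaptic sites over all sites). Compare densities after multiplying each by its own p/s. Avoid a shared factor: reported fractions are inconsistent, so verify them locally.

Fallback: Give raw varicosity densities with sensitivity ranges, varying stated p and s independently for each pathway. Treat overlap as unresolved.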